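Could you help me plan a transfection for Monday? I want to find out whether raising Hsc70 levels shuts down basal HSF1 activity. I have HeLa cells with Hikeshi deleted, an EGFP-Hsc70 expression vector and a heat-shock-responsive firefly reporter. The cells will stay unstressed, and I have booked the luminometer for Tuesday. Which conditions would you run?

Center the experiment on Hsc70 carrying a nuclear localization signal, even if that delays Monday. Without Hikeshi, the fusion needs that tag to suppress the reporter, and your present version will increase the light.

Would that increase mean more HSF1 activity? My guess is that some of it could be chaperoned luciferase, an HSP70 client, though extra transcription is just as credible.

Run several doses of the nuclear construct at constant total DNA, with untargeted and export-tagged controls. Accept repression when qPCR shows HSPA1A and DNAJB1 declining alongside the reporter.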